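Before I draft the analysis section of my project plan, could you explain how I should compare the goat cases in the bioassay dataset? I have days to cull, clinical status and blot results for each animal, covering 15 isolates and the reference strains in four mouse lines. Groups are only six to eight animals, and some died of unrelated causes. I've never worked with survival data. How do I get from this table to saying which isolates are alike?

Compare isolates within each mouse line, then call them alike if their patterns agree across all four.

For each group, report attack rate (positive/assessable), counts of each blot type and Kaplan-Meier median survival, plotting individual mice. Count culls with confirmed TSE as events. Censor unrelated deaths and study-end survivors, meaning they contribute only until that day. Set rules beforehand: count subclinical positives as infected, and exclude negatives dying before the first positive from attack rates.

Then make an isolate-by-line heatmap, including references, and group by blots and which lines transmit most efficiently (high attack rate, short survival). Relative efficiency matters most, because low titre also prolongs survival, though it can distort profiles too. If you have these lines, lower efficiency in ovine VRQ than in both ARQ and bovine PrP mice suggests BSE. Check that against your references and blots, but don't rely on band size alone: depending on the line, BSE can give some 21 kDa brains and scrapie 19 kDa.

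With six to eight mice, keep clustering exploratory and log-rank tests few, since a nonsignificant difference doesn't establish similarity. R's survival package handles the curves and tests.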